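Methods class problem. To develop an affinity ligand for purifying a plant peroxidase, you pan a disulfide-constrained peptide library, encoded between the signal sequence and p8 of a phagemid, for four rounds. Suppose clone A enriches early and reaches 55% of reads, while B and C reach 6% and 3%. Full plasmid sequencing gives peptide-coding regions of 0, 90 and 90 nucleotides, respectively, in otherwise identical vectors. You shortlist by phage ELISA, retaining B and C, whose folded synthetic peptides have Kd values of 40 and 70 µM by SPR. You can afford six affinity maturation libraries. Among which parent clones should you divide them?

Clone A dominates the reads, so I need to decide whether that says anything about binding. Four rounds of panning also involve repeated amplification, which rewards clones that are cheap for the host to produce. A has a peptide-coding region of zero nucleotides, so its signal sequence runs straight into p8 and it displays no library peptide. An empty vector spared the cost of exporting and assembling a disulfide-containing fusion could easily take over early. Could it carry a binding determinant elsewhere? The whole plasmid was sequenced and the vectors are otherwise identical, so I can dismiss that. Even if the bare coat sticks slightly to the target, A gives me no peptide to mature.

That leaves B and C, each encoding 30 residues. Their low read shares don't trouble me when they were competing with an empty vector. I would hesitate over the ELISA alone, since multivalent p8 display can flatter weak binders and a peroxidase target can itself turn over the detection substrate. But the folded synthetic peptides bind by SPR, which depends on neither phage avidity nor enzymatic colour development. That also shows they work away from the coat protein, as they must on a purification resin.

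Are 40 and 70 µM too weak? They would be poor for capturing dilute enzyme, but they are reasonable starting affinities from a p8 library, and improving them is the purpose of maturation. Should B get most of the effort? Its advantage is less than twofold, about 0.3 kcal/mol, which tells me very little about which sequence has more room to improve. Concentrating on one parent would risk a dead end for almost no head start.

I'll make three libraries from B and three from C, and none from A.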